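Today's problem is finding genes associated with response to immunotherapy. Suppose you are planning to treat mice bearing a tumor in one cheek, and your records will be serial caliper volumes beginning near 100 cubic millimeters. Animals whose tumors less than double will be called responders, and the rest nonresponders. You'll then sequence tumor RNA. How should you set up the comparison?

Your gene list depends on those labels, and the labels depend on a denominator that may be almost entirely normal cheek. A tiny tumor could grow tenfold and still be called a responder. Blinded repeat readings won't rescue it.

Define response from CT before and after treatment, computing tumor as the automated difference between the two sides of the head. Require starting volumes comfortably larger than the variation between repeat scans. If you have only calipers, discard the doubling rule, randomize on a set day, and compare expression and later absolute size between treated and control arms.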